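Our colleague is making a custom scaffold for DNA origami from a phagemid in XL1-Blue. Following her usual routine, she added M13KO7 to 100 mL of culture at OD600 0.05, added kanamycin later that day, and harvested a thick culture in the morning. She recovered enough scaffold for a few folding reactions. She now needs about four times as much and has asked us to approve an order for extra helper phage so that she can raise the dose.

We recommend testing a later infection first. A thick morning culture says little about how many cells were producing scaffold. In DH12S with M13KO7, yield follows the cell count at infection, and waiting until OD600 0.6 gives several times more than her timing. Once nearly every cell is infected, additional phage cannot compensate.

Her strain differs, and reports from other groups are mixed, so she needs her own check. She should infect equal volumes at OD600 0.05 and 0.6, giving each 4 × OD600 × 8 × 10⁸ pfu per mL. After two hours, she should dilute a portion of the denser culture and add kanamycin to all three. Dilution can wipe out production in DH12S, although phage display strains often tolerate it.

Next morning, she should digest particles from 1 mL of each in 50 µL of TE containing 0.1% SDS and 100 µg of proteinase K, for an hour at 42 °C. The strongest scaffold band on 0.7% agarose identifies the condition to repeat in additional flasks.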